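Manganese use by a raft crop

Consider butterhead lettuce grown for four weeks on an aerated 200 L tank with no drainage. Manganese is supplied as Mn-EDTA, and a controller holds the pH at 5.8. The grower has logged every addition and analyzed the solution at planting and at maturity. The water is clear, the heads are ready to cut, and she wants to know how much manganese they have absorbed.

A fall in dissolved manganese arises from plant uptake together with anything else that removes it from solution. For most nutrients, uptake explains nearly all of the fall. For manganese, anywhere from none to over half may be missing from the plants, even in a clear, chelated solution at pH 5.8. Precipitation and microbial oxidation are plausible causes, but neither is confirmed.

The grower should therefore measure the crop itself. She dries, weighs and analyzes young leaves, mature leaves and roots separately, then calculates:

Uptake (mg) = sum of [dry mass (kg) × tissue concentration (mg/kg)]

Young leaves alone would understate uptake, because mature leaves can be several times richer. Roots need their own analysis and cannot be assumed to hold whatever is missing.

Next she adds the manganese still dissolved to the uptake and divides by the total measured input. If other elements recover 90 to 110% and manganese falls short, she reports the shortfall as unaccounted for.

Without tissue analysis, she can state only that uptake was no greater than depletion. The gap varies too much for a standard correction.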